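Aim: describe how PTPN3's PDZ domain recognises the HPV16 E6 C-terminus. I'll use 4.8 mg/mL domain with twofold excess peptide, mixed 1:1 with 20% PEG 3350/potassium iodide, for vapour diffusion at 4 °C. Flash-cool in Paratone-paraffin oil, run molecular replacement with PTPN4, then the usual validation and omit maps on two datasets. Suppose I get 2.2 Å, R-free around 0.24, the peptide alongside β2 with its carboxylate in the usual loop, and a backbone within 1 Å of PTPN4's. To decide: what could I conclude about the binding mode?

Basis: a crystal structure shows the average arrangement of the complex in a lattice. At 2.2 Å, the peptide's register, most ordered side chains and likely hydrogen bonds can be assigned, and an R-free of 0.24 is reasonable. Omit maps from both datasets test whether the peptide density is independent of the model.

Could the lattice be holding a conformation that differs from the one in solution? Packing mostly shifts loops, termini and surface side chains. To change this conclusion, it would have to remodel the groove of a compact, single domain. Here the backbone matches PTPN4's within 1 Å, and the peptide sits where PDZ ligands normally bind, both in crystals and in solution. A packing artefact is very unlikely to create that arrangement, so the structure can be read directly.

Conclusion: with clear omit density, PTPN3 recognises HPV16 E6 in the canonical class I PDZ mode. The peptide's ETQL end extends the sheet as an antiparallel strand beside β2, and its terminal carboxylate accepts hydrogen bonds from the backbone amides of the binding loop. The terminal leucine should fill the hydrophobic pocket between β2 and α2, with the threonine at −2 hydrogen-bonding to the conserved histidine at the start of α2.

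For the write-up: list these contacts with their measured distances, describe upstream residues as far as the density supports them, and show the omit map and PTPN4 superposition.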